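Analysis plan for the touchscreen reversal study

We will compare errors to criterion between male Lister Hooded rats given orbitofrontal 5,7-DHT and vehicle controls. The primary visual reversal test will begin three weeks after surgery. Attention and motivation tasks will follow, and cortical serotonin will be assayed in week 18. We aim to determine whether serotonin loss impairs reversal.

Fifteen weeks separate the primary test from the assay, and orbitofrontal serotonin that was heavily depleted at testing can appear normal by then. We will therefore add five lesioned rats and five shams, matched in surgery batch and handling, and randomly selected for collection as reversal begins. Orbitofrontal depletion at each time will be 100 × (1 − lesion mean / sham mean), with confidence intervals. The early estimate verifies the procedure only, and weak depletion then will require correcting it before behavior is interpreted. No rat will be excluded solely for normal serotonin in week 18.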